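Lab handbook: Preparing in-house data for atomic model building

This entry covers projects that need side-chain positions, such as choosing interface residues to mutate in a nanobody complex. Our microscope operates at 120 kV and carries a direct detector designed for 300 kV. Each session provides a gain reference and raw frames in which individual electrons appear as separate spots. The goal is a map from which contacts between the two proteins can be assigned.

Count small spots at their centroids, and divide each large spot's single count equally among its pixels. Large spots carry weak peripheral charge, attributed to backscattering, which shifts the centroid off the impact site and degrades side-chain detail.

1. Gain-correct and threshold the frames, then join connected pixels into events. Frames must be sparse so that each event represents one electron.
2. Set the size boundary, starting from five pixels. Reconstruct each size separately and find where half-map Fourier shell correlation (FSC) worsens abruptly. Match event counts, particles and alignments so that only event quality differs. Support for this procedure is limited to one detector model, so confirm the ranking of the counting rules too.
3. Give events below the boundary a sub-pixel centroid. They are already well located, and spreading them discards detail.
4. Give all other events 1/N per pixel, where N is their pixel count. This is the essential step, because it stops uncertain positions from adding sharp noise. If you experiment with intensity weights, I^p/ΣI^p, use p = 0 as the default, since p = 1 tends to do worse at our voltage.
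5. Where a file format allows only points, flag large events and record their brightest pixel, which appears to lie nearer the impact than the centroid does. Before summing, scale their image's Fourier transform by w = sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)] to reflect its lower reliability. NPS means noise power spectrum. Obtain SNR as 2FSC/(1 − FSC) at equal counts.
6. Plot the SNR ratio over ordinary centroid counting, with all events included and alignments fixed. Look for a gain of roughly a fifth at half Nyquist. Knife-edge measurements can be too erratic to show it.
7. Repeat processing from motion correction before building, because cleaner images align more accurately. Resolution gains will be modest, and chromatic aberration may still set the limit.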